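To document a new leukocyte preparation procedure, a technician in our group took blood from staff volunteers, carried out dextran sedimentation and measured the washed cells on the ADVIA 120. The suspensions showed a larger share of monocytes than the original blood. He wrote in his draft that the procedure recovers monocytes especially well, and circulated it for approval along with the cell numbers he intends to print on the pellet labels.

These readings cannot establish better monocyte recovery. Neutrophils give up myeloperoxidase during sedimentation, however gently it is done, and this instrument then mistakes some of them for monocytes because they stain faintly.

He should repeat the preparation and use the analyser only for the total and nuclear pattern from its baso channel, which enzyme loss does not disturb. He should identify the cells by lineage-marker flow cytometry or a stained cytospin, preferably flow for a claim about monocytes. Each label should show total cells multiplied by those independently measured fractions, and name the method used.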